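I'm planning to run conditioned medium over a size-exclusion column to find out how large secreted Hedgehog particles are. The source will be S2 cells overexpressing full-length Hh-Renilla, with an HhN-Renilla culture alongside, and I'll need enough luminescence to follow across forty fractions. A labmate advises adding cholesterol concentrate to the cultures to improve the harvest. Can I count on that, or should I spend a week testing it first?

Yes, you can count on it. In ordinary medium, S2 cells have too little cholesterol to cleave all the overexpressed full-length fusion, and the concentrate increases both its cleavage and its secretion. Skipping it would leave you less mature protein to load. HhN secretion won't rise, but treat that culture identically so that both column inputs come from the same medium.

You don't need the trial week. Add 4 µL of 250× cholesterol concentrate per mL to both cultures, keep it there for the entire expression period, and collect that medium for your column.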